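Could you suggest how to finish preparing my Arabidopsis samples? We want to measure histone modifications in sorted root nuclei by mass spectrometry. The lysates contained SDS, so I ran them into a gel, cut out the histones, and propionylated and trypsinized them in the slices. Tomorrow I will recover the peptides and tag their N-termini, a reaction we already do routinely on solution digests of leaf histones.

Change the tagging conditions for this batch. The solution recipe, 1% phenyl isocyanate (PIC) for an hour, under-labels peptides recovered from gel, splitting their signal and potentially hiding rare marks.

Extract without formic acid, which impairs labeling, and prepare 10 µl of peptides buffered at pH 8.5. Working in a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, then incubate for 90 minutes at 37 °C. Do not count on extra time alone. These conditions come from one laboratory, so try a spare band first, searching with PIC as a variable modification to reveal unlabeled peptides.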